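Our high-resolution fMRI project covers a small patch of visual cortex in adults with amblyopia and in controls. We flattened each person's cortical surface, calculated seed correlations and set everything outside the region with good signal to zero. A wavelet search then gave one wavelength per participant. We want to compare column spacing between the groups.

Run a uniform map through each participant's region and test the real wavelength against that result before comparing groups.

The reason follows from how the signal forms. Suppose voxels share a fluctuation of variance s and have independent noise of variance n, with no columns at all. Any two then correlate at r = s/(s + n). Cropping with mask M gives the map rM, whose wavelet coefficient at wavelength λ is r∫M(x)ψλ(x)dx. This is nearly zero where the wavelet lies wholly inside the region, but its lobes stop cancelling at the border. Some wavelength therefore wins on geometry alone, and a group difference in coverage could pass for a difference in columns.

Keeping all settings fixed, calculate d = λ(real) − λ(uniform) for each person. Within each group of N people, test t = mean(d)/(SD(d)/√N), and report both wavelengths and the confidence interval of the mean difference.

Compare spacings only if both groups depart from their nulls and show repeating patches. A match leaves the question open, since true spacing could coincide with the null.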